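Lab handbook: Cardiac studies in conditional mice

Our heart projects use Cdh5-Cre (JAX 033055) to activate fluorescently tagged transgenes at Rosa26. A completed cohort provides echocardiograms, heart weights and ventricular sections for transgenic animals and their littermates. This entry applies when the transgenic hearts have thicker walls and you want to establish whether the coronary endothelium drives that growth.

The customary check is to show labeled vessels beside unlabeled myocytes, but that overlooks sensory neurons whose cell bodies lie outside the heart. Our driver recombines almost all nodose and lumbar dorsal root neurons, probably through temporary embryonic expression.

1. Collect nodose and dorsal root ganglia, including thoracic levels, from several untreated adults. Evidence across alleles is thin, so every cross needs checking.
2. Process stellate ganglia separately. Their sympathetic neurons are spared, so checking them alone gives false reassurance.
3. Stain for NeuN and CD31, and record the proportion of neurons bearing the tag. Staining for Cdh5 cannot substitute, because excision outlasts promoter activity.
4. Compare against neighboring vessels and reporter-negative littermates. These establish successful detection and background fluorescence, respectively.
5. Repeat the cardiac measurements with the same transgene under Tie2-Cre (JAX 008863), checking its nodose ganglia too. This is the decisive step, because it retains endothelial and blood targeting while sparing dorsal root neurons.
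6. Confirm endothelial transgene activity with both drivers. Only then does thickening unique to Cdh5-Cre implicate neurons, possibly acting together with vessels.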